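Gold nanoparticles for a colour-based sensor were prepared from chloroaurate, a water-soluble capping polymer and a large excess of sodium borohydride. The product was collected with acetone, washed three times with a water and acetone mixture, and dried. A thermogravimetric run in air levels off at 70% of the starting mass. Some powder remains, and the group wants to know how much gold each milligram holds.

The final mass on the balance is the sum of the metal and any other involatile solid collected with it. Spent borohydride becomes sodium borate, which acetone can precipitate afresh in each wash. This concern comes from limited evidence on silver, but the salt's solubility does not depend on the metal.

1. Write the mass balance. One gram of powder contains w grams of gold, h grams of hydrated borate, and polymer and moisture that are lost on heating.

2. Allow for dehydration. If the borate is tincalconite, 69% of its mass stays behind, so the residue fraction is R = w + 0.69h. There are two unknowns, and the plateau alone shows only that w is at most 0.70.

3. Obtain their ratio. Collect an X-ray pattern from about 5 to 90° 2θ with copper radiation, looking for borate below gold's first peak near 38°. Fit all crystalline phases by Rietveld refinement. If gold and tincalconite have weight fractions G and T, then h = wT/G.

4. Substitute and rearrange to get w = R × G / (G + 0.69T). Supposing G were 0.85 and T were 0.15, w would be about 0.62.

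5. Measure the gold directly, which matters most. Diffraction omits amorphous borate, and strong X-ray absorption can understate the metal, so step 4 is only an estimate. Digest a weighed sample in aqua regia in a fume hood, since nitric acid alone will not dissolve gold, and use plasma emission spectroscopy. Report gold mass divided by sample mass.

6. Compare that fraction with R. Agreement supports a residue of pure gold, whereas a lower assay calls for boron and sodium measurements. Weight loss below about 200 °C may be hydrate water, but borate can be present without it.

If salt is found, remove it by ultrafiltration in water and assay the cleaned powder.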